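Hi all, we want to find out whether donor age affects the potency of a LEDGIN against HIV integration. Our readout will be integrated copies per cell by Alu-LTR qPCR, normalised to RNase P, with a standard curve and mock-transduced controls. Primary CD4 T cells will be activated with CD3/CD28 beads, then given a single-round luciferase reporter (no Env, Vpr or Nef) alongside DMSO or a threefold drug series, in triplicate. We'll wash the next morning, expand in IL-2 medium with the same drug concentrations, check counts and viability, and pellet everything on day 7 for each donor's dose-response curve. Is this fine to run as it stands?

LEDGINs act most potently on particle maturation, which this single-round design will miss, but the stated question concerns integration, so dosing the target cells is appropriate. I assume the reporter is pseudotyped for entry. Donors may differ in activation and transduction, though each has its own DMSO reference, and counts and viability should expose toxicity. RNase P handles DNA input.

Does a day 7 count still reflect how many integrations occurred, though? Only if infected cells keep their share of the culture equally at every dose. LEDGINs redirect integration to sites where proviruses are less well expressed, so treated and untreated infected cells may not grow alike.

I might have expected removing Env, Vpr and Nef to make expression harmless. Limited experimental evidence, rather than logic, says otherwise. Activated primary T cells expressing even this kind of reporter appear to be outgrown. Within a week, DMSO cultures lose proviruses per cell while treated cultures retain their quiet ones. The drug looks too weak, and the curve may go flat or run backwards. Alu-LTR cannot correct this, because the proviruses really have gone, and total cell counts need not show it.

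So I would not pellet everything on day 7. Keep the transduction and dosing, but collect part of every well around day 3. Measure Alu-LTR against RNase P, divide by that donor's day 3 DMSO value and fit potency to those ratios. The assay's selectivity for integrated DNA makes this early harvest workable.

Carry the remaining cells to day 7 in drug and repeat the measurement. Copies falling in DMSO but holding at high doses would reveal the selection, and only the early curves should then enter your age analysis.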